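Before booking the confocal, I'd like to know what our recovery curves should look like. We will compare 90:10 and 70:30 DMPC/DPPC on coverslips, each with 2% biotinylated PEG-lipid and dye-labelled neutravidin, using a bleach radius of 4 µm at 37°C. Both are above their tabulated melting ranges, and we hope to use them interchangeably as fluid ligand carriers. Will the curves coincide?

Your samples lie on the same side of a tabulated boundary, but at different distances from it, and you are adding something that the table leaves out. If an addition moves the boundary, the nearer sample can cross while the farther one stays put.

The nearer one is 70:30, which should finish melting at about 31°C when bare. With neutravidin attached it develops nanodomains at 37°C, most likely gel, by an unknown mechanism. The 90:10 mixture should remain fully fluid. Expect both to look evenly bright and both curves to return to their starting level, because anchors find their way around the domains. The 70:30 curve should just rise a little later, with diffusion lower by around 15%. It would be easy to dismiss that as scatter and pool two different surfaces.

Plan the session around rates, then, and add pure DMPC as a fully fluid reference. Confirm similar protein loading by fluorescence, keep the bleach brief and uniform, and calculate D = 0.224w²/t from the radius and half-time on several independent bilayers.

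Book an atomic force microscope too, since slowing only suggests domains. Image each mixture at 37°C over about 3 µm, first bare and then after an hour with neutravidin. The boundaries may differ on your support, but if 90:10 matches the reference and gains no domains, use it alone as your fluid carrier.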